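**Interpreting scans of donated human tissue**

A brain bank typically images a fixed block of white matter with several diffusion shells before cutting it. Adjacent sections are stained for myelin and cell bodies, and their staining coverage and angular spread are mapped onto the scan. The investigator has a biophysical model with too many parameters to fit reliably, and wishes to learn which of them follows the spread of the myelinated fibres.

The decisive choice is to put every stain metric into one regression. Tissue with disordered fibres usually holds less myelin, so a slope on spread alone includes a density effect. Disorder and axon loss weaken anisotropy similarly and differ mainly in the spherical mean. A slight borrowed change in that mean can make extra-axonal replacement win convincingly.

1. Reduce each shell to its l=0 (mean) and l=2 (anisotropy) invariants.
2. Regress these on all centred metrics, with an intercept as baseline.
3. Multiply each slope by its metric's 0.1th to 99.9th percentile range to obtain Δy. Bootstrap voxels for its covariance C.
4. Simulate about 20,000 plausible parameter sets. Perturb each parameter, pairing fractions in opposition, and learn the derivative's mean μ and covariance Σ at your baseline.
5. Score candidates by Δy ~ N(aμ, a²Σ + C), integrate over positive and negative a, and normalise.

Plot the winner against the measurement, remembering that pure dispersion leaves the means flat. Validation is still limited, so compare single-metric fits to see how much adjustment matters in your tissue.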